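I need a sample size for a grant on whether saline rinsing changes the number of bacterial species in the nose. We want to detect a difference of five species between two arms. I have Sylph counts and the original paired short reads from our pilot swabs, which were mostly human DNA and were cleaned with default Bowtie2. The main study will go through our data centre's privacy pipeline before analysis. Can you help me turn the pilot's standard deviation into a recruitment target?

First find out what that pipeline runs, because five species may mean something quite different afterwards. Bowtie2 with `--very-sensitive-local` and independently aligned mates can leave only about a third of nasal Sylph richness, including in reads already cleaned once. Both your target difference and your variance could change. Validation based on viral mixtures or Bray-Curtis similarity would miss this, as the losses fall mainly on rare bacteria.

1. Reprocess the pilot against T2T-CHM13 with default end-to-end and sensitive unpaired alignment, retaining pairs only when neither mate maps. Include the centre's exact procedure if it differs.
2. Apply the same Sylph settings throughout and find each swab's loss, 1 − (sensitive species / default species).
3. For each version, estimate the standard deviation s and reconsider the meaningful difference d. Do not simply divide by three, because that rough figure rests on limited evidence.
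4. Calculate n ≈ 16s²/d² per arm for 80% power at a two-sided 5% level, then allow for dropout.

Budget for the larger target. Neither count is known to be correct, so arrange controlled access to the inputs and prespecify reporting under both filters.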